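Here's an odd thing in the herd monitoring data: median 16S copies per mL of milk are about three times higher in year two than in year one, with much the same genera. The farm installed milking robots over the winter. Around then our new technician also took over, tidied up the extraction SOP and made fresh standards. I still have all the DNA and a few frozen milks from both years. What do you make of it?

I'd suspect the new standards first, the revised extraction second and the robots third. Threefold is only about 1.6 cycles, easily produced by a misquantified stock or a switch between linear and supercoiled plasmid. Robots can raise bacterial counts, but similar genera fit a measurement shift well.

Start by running about ten DNAs from each year on one plate against one curve, with the old standard too if any survives. If the gap disappears, it came from the standards or qPCR runs. Quantify a linear standard by fluorometry or digital PCR, then rerun or rescale the results.

If the gap remains, have one person extract the frozen milks from both years together, splitting each between the old and new SOPs. Higher copies from the same milk under the new SOP implicate extraction, so settle on one version and correct the older data only if the ratio is consistent. Before thawing anything, compare milk, elution and template volumes with the spreadsheet, since an outdated factor could explain everything. If you deplete cow DNA with proteinase K and DNase, also check whether EDTA now goes into the milk before the first spin instead of onto the pellet. That prevents a clotted casein pellet and could raise the 16S signal by about this much.

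If year two stays higher under both SOPs, the rise is probably real, although longer storage could have lowered year one. The processor's routine bulk tank counts give you a free, independent check. A step up at installation would send me to the robots' teat cleaning, wash cycles and milk cooling.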